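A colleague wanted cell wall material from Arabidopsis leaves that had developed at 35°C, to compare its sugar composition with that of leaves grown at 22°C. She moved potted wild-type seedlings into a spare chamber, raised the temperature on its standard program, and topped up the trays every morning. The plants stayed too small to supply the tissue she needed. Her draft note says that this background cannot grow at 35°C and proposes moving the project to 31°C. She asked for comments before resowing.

Repeat the run at 35°C with relative humidity held at 80% or above before changing the project. Potted Arabidopsis can grow vegetatively for about a month at up to roughly 36°C in humid air. Failure on a standard program does not show that this background has reached its limit.

Filling the trays kept the soil wet but left the leaves exposed to strongly drying air. The relevant quantity is the vapor pressure deficit, given in kPa by 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), for Celsius temperature T and percent humidity RH. If the program held 60%, the deficit was about 2.2 kPa, double that at 22°C. The roots probably could not supply water fast enough. At 80%, it returns to about 1.1 kPa.

Before resowing, she should run the chamber hot with a logger where the rosettes will sit. If it cannot sustain 80%, she should use a humidifier or vented domes and confirm that the plants will still be at 35°C. The controls belong near 60%, where their deficit will be similar.

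The new seedlings should spend seven days at 17°C before moving, and continuous light of 120–150 µmol m⁻² s⁻¹ will serve. She should keep the humidity up from transfer onward, watch for new leaves, and cut expanded ones for wall preparation after 25–30 days. Any seed she needs should come from the controls, as plants this hot are unlikely to set it.

The recommended humidity is based on practical experience from just one group, and the role of water stress has not been shown directly. She can check the advice by keeping some pots at the old humidity and the same measured temperature. For now, her note should say only that growth stalled under the conditions used, and it should give the humidity along with the temperature.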